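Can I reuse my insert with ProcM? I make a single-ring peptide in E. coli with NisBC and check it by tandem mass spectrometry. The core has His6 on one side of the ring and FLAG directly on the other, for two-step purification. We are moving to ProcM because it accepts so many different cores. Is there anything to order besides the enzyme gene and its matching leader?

Order a second insert with HA in place of FLAG. Your tags are part of the substrate, and ProcM's tolerance of natural cores need not cover them. A FLAG-bearing core that NisBC cyclizes well can stay linear with ProcM despite the right leader, and replacing highly charged FLAG with the more neutral HA can rescue it. The evidence comes from one reporter design, so express both versions side by side. Compare their fragmentation, because ring closure leaves mass unchanged. Reconsider the tags whenever you change synthetase.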